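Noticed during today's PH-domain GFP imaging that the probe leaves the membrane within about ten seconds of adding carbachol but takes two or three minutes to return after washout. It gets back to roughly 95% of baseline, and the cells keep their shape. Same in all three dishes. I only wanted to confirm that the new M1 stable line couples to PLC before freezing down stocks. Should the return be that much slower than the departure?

Yes, that asymmetry is normal, and it is what you'd expect from M1 coupling well to PLC. The probe leaves quickly because activated PLC hydrolyses most of the plasma membrane PIP2 within seconds, and the IP3 produced also competes for the PH domain. Its return has to wait for carbachol to wash out, Gq to switch off, IP3 to be cleared and PIP2 to be rebuilt, with PI 4-kinase as the slow step. Two or three minutes is typical, especially at room temperature.

With 95% recovery, healthy cells and three dishes agreeing, I'd go ahead and freeze:

1. Use the earliest passage you have, in log phase, and take a sample for mycoplasma testing.
2. Freeze 1 to 2 million cells per vial in serum-containing medium with 10% DMSO, cooling at about 1 °C per minute to −80 °C before moving them to liquid nitrogen.
3. Thaw one vial after a week, restore selection once the cells have recovered, and repeat the carbachol test.

Keep today's carbachol concentration, temperature and response times with the freezer record. Stable lines can lose receptor expression with passage, and a slower or smaller translocation under the same conditions will tell you when to thaw a fresh vial.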